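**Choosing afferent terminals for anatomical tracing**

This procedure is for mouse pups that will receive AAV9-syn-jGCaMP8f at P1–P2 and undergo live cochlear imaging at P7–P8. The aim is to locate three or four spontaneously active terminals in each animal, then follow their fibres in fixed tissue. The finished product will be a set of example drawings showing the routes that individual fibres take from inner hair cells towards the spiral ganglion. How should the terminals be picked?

A baseline event rate quoted hastily from these pups would be far below the transgenic GCaMP6 value, at around a tenth by an approximate comparison across mouse lines. That matters when a project measures normal activity or draws conclusions from quiet terminals. Here the signal only points to a few fibres to draw. Undetected events elsewhere cannot alter the route of a chosen fibre, so the standard viral procedure is appropriate.

1. Inject 1–2 μl through the round window at P1–P2, using the highest titre available. This labels the neurons without any need for a reporter cross.

2. At P7–P8, anaesthetise the pup with isoflurane, keep it warm, and find a stable view of the apex. Small terminals are hard to follow if the tissue drifts.

3. Record for several minutes per field. Spontaneous activity is intermittent, so a brief look can pass over a good candidate. If nothing suitable appears, move to the next field.

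4. Choose terminals with repeated transients well above the noise. Check that the surrounding structures stay still during each event, because movement can mimic a calcium signal.

5. Prefer terminals whose fibres are well separated from labelled neighbours. Crossings make it easy to jump onto the wrong fibre while tracing.

6. Collect a z-stack and note the position of each target relative to nearby hair cells and blood vessels. You will need these landmarks to find it after dissection.

7. Fix the cochlea, stain with an anti-GFP antibody, and match the tissue to the live stack. The antibody recognises the indicator, making the fibre visible regardless of its calcium level.

Present the drawings as examples of fibres with active terminals. No transgenic comparison is needed, so proceed to tracing as soon as you have three or four clear targets.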